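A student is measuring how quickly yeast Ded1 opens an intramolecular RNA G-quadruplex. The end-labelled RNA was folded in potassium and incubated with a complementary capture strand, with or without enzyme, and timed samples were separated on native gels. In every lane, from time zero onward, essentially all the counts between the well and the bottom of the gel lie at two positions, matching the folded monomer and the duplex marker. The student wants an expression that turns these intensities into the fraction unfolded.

Begin with where a labelled strand can be. After annealing in potassium, it may be folded on itself (M) or joined with others in an intermolecular quadruplex (H). Opening and capture move it from either pool into the same duplex (D).

Dividing each signal by the lane total gives m + h + d = 1, and therefore

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

When H is appreciable, the second bracket can supply the entire gain, so duplex need not reflect any opening of M.

Here, however, monomer and duplex hold essentially all the counts throughout. The second bracket vanishes, and duplex gained equals monomer lost. The usual expression is therefore correct:

d = D/(D + M).

If some duplex exists at time zero, the fraction of starting monomer unfolded is [d(t) − d(0)]/[1 − d(0)].

The student should plot d with and without Ded1, fit d(t) = c − A·exp(−kt), and compare the curves across replicates. The rate k is apparent, because openings that reverse before capture go unrecorded.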